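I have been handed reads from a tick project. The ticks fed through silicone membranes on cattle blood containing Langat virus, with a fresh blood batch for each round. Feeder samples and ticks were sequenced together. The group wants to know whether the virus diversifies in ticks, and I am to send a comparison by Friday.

I could simply subtract feeder diversity, but false G>U calls from oxidation in blood might inflate it and hide a real gain. That idea comes from limited mosquito evidence, so I need to check it here.

I will compare all twelve substitution types across every blood batch and the ticks, using matched depth and genome orientation. For each X>Y, I will divide Y bases at consensus X sites by total depth there. If only feeders show excess rare G>U, I will ask for an unaffected same-stock meal or stock reads. If spectra agree, I will keep the baseline.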